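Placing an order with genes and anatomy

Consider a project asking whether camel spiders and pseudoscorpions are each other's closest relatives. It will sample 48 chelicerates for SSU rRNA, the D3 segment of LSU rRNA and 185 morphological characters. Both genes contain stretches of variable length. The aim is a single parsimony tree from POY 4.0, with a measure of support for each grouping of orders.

Divide each gene into sites whose homology is settled by secondary structure and regions where it remains ambiguous, and allow only the latter to realign. Establish the division from structural templates, aided by Mfold and RNAalifold, with compensatory substitutions confirming the stems. Supply the settled sites as prealigned blocks and the others as individual unaligned fragments. Set costs equal, treat gaps as a fifth state, and give morphology unit weight.

Submitting whole unaligned genes is simpler, but it makes the entire implied alignment open to change with the morphological matrix. Even a grouping strongly supported by structurally aligned sequences may survive one matrix and fail with the next. Bases probably move to accommodate morphology, although weak support from freely aligned sequences might simply be outvoted.

The constrained protocol is faster and, at equal costs, more stable between matrices. Its fragment boundaries and treatment of helices may share the credit, and stability does not demonstrate accuracy. Since extra freedom lowers cost, disregard a slight length advantage for the unconstrained tree. Judge the proposed pairing on the constrained combined tree and report its Bremer support.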